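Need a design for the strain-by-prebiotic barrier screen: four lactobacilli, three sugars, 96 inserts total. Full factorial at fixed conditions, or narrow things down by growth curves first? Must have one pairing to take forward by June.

I'd run the full factorial at fixed conditions and reserve a quarter of the inserts for dosing and confirmation. Growth curves show which strains use which sugars, but predict barrier protection poorly.

- Screen on three independent 24-insert plates. Each carries the 12 pairings, four strains alone, three sugars alone and three vehicle wells, all challenged, plus two unchallenged controls. Randomise positions after balancing baseline TEER.
- For overnight exposure, start with washed bacteria near 10^5 CFU/mL and 0.5% sugar in antibiotic-free medium, using your established challenge. The bacteria multiply in the well, and starting at 10^7 or more can hide a pairing's benefit. The best dose may differ in your system, so if nothing protects on plate one, use plate two to titrate a few pairings tenfold from 10^3 to 10^8. Judge dose under challenge, since protective cultures can be acidic and overdosed monolayers can look healthy unchallenged.
- Rank on TEER relative to each insert's baseline, analysing strain and sugar with plate as a block. Favour consistency across plates, since three replicates will reveal only large effects.
- Use the last 24 inserts for two runs. First test the winner at four tenfold doses (initially 10^4 to 10^7) with challenge-only and unchallenged controls, all in duplicate. Then confirm the best dose with the winner, its strain alone, challenge alone and unchallenged controls in triplicate. Add FITC-dextran flux here.

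Run growth curves while the monolayers mature, using glucose-free MRS with no-sugar and glucose controls, and use them to break ties. Narrow by growth first only if sugar utilisation is a requirement, or your challenge is too variable for single wells.

With 21-day Caco-2 cultures, stagger the screening plates weekly and allow about ten weeks overall, seeding confirmation inserts by late April.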